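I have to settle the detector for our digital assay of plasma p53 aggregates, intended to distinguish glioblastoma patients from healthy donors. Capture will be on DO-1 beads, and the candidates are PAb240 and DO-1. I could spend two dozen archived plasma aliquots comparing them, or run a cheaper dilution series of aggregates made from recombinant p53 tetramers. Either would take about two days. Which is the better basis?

The protein has repeated subunits before it ever aggregates. Any assay that relies on finding one site twice is then liable to respond to the intact protein too. Testing it against the intended target alone measures sensitivity, while the response to normal material goes unseen.

In my dilution series, DO-1 detection would give the stronger signal and I'd choose it. In plasma it also gives high readings in healthy people, probably from native dimers and tetramers, so I'd have picked an assay that barely distinguishes the groups. PAb240 needs an epitope uncovered by unfolding. Its counts are lower, but controls drop much further than patients do.

The aliquots are worth spending. I'll take twelve cases and twelve controls collected in the same way and split each between the detectors, using 20 µL plasma plus 80 µL diluent per test and starting both detectors at 0.3 µg/mL. The recombinant material can go on the plate to show that the reagents work. My decision will rest on separation of the groups, with controls near the blank, and I expect that to mean DO-1 capture with PAb240 detection.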